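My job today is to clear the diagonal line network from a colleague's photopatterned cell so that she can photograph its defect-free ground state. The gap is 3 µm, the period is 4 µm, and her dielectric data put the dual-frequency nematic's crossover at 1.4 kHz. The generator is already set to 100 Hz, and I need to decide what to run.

Using 100 Hz alone would stand the director up, but the network could partly reform once I cut the field. I want the strong fluctuations near crossover to tear the lines apart first. So I will set 8 Vrms, glide from 4 kHz to 700 Hz over tens of seconds, and wait there until the cell is mostly upright and line-free. Only then will I switch off. The ideal pace is not known, so I will inspect the relaxed cell, including without polarizers, and repeat more slowly if any mesh returns.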